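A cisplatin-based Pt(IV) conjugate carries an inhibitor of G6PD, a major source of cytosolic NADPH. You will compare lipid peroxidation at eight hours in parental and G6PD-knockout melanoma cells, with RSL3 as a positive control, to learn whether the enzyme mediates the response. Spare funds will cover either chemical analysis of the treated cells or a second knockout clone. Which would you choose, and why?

Model answer. The deletion removes a source of reducing power, and the drug must be reduced to act. Where target and activation are linked like this, silence in a mutant may only mean that the drug stayed intact.

Cells short of NADPH might free less of both payloads, inflating G6PD's apparent role, and a second clone would share the defect. This is a suspicion to test, since labs differ even over the corresponding problem in Nrf2 knockouts.

I would choose chemical analysis, because a null result cannot establish mechanism, even with a raised baseline and a working RSL3 control. In each genotype, at several times, I would measure total platinum for uptake and the DNA-bound fraction for release. Glutathione is no substitute, as protein cysteines may perform the reduction. I would also include dose-matched free cisplatin, which skips that step, and infer G6PD dependence only if uptake and release were comparable.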